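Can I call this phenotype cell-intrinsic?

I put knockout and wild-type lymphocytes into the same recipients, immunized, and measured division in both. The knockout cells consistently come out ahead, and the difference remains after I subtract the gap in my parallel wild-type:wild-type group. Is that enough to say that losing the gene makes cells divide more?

Such gaps arise while two populations share limited resources, so either can move. Your subtraction leaves in any slowing of the wild-type partners, which could be most of the effect.

Using your matched control group, compare knockout division with that of the wild-type cells it replaced. Separately, compare the reference partners between groups. Put confidence intervals on both differences, with mice as replicates. Credit the gap to the knockout only if the second interval excludes a meaningful share of it. Evidence for partner shifts is narrow, so let your own comparison decide.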